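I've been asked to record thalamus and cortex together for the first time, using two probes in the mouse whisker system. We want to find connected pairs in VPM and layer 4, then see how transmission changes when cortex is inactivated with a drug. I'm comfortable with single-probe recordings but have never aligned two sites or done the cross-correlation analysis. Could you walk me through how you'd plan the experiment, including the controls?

Prioritize alignment, since connected pairs mostly require matching barreloid and barrel.

- Locate the barrel with intrinsic imaging. Find VPM (roughly 1.7 mm posterior, 1.6 lateral, 3.2 deep) and match the principal whisker.
- Record both dye-coated probes on one clock, identifying layer 4 by its earliest current sink.
- Collect 30 to 45 minutes per condition with weak whisker stimulation, aiming for thousands of spikes per unit.
- Look for narrow correlogram peaks at 1 to 4 ms after jitter correction. Efficacy is excess cortical spikes per thalamic spike, usually a few percent.

Full inactivation removes the spikes you're correlating, so measure transmission with VPM spike-triggered current source density. Add a GABA-B antagonist to muscimol to protect release, run vehicle and antagonist-only controls, and match thalamic interspike intervals across conditions. Cortical muscimol can sharply reduce thalamic axon firing in V1, though inconsistently, so check whether your VPM rates or the spike-triggered axonal volley fall, and record longer if spikes become scarce. Pilot alignment first.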